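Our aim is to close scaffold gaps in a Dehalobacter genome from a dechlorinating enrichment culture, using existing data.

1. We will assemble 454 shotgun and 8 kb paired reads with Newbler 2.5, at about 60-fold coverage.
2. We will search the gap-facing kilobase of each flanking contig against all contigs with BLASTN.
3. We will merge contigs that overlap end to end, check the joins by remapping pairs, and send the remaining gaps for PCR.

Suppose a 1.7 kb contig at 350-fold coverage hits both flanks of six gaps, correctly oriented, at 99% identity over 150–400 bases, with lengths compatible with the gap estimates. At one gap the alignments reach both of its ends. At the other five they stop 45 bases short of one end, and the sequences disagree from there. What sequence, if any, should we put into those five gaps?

Coverage of 350 against a background of 60 suggests about six copies, which matches the six gaps, and 1.7 kb is a plausible size for an insertion sequence. In an enrichment culture I would also consider a plasmid or a more abundant organism, but neither would readily explain correctly oriented matches on both sides of six Dehalobacter gaps with suitable spacing. I read this as a collapsed repeat.

The 45 bases matter because of where they lie. Each flanking contig runs from unique sequence a short way into the repeat and then stops at the gap. An alignment that ends 45 bases short of the repeat contig's tip therefore breaks on the side away from the gap, where I already have assembled sequence for that locus. The disagreement does not fall in the missing stretch.

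BLASTN shows me where two sequences stop being alike, and the end of a Newbler contig need not be the end of the biological repeat. If the assembler carried on for 45 bases into the neighborhood of one copy, that locus would match all the way, while the other five would diverge at the same position. That is the pattern described. One copy with a longer terminus would look similar and call for the same treatment.

Could it be poor sequence instead? Homopolymer errors in 454 reads should give small indels with alignment resuming afterward, and ragged contig ends should not fail at one coordinate five times. Leftover adapter would not be expected to match the sixth locus. Five unrelated inserts are also hard to reconcile with 99% identity on both sides.

Requiring a perfect end-to-end overlap would thus leave five closable gaps for PCR, while pasting in the whole contig would put 45 foreign bases at each. I am quite confident of the structure, though less so of every internal base, since the contig is a consensus of six copies.

I would fill all five gaps with the shared repeat sequence, omitting the 45 bases and keeping each locus's own flanks, and use the full contig only at the sixth. During the planned remapping, I would use reads whose mates anchor in unique sequence to correct any differences between copies, marking unresolved positions as consensus.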